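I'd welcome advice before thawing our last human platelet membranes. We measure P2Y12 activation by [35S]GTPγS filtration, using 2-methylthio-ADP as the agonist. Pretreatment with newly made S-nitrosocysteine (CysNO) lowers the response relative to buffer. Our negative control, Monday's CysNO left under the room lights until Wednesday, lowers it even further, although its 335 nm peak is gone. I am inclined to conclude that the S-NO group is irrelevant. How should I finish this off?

Results like these can arise when two different mixtures inhibit for different reasons. Fresh CysNO can modify protein thiols, while Wednesday's tube contains whatever it decomposed into. The missing peak tells you only that the donor has gone. In brain sections, similarly aged CysNO can wipe out nearly all receptor-stimulated binding. The responsible species is unknown, and whether this extends to platelet membranes needs checking.

Start by making the old stock a treatment in its own right, alongside untreated membranes, pH-matched vehicle and fresh donor. Measure P2Y12 and other Gi-coupled responses, such as the alpha-2 adrenergic response, ideally including one that fresh donor spares. Subtract each condition's basal binding and express the remainder as a percentage of the untreated net response. If the old stock flattens everything, it cannot serve as your control.

Then address the S-NO question directly. Add 1 mM reduced glutathione during labeling to test reversal, and compare fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. Reversible inhibition confined to fresh S-nitrosothiols would support S-nitrosylation, though S-thiolation would remain possible.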